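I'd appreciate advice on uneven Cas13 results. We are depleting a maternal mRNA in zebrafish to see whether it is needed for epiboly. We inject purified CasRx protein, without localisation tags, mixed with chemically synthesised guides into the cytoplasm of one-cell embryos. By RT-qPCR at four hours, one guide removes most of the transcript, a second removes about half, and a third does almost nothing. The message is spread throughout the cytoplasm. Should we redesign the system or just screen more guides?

Cas13 can act only where its guide is, and a guide's location depends on how it is made or delivered. In mammalian cells, guides transcribed from a U6 plasmid stay mostly nuclear, which limits activity against cytoplasmic messages. The fix in that setting is a U1 cassette that starts with adenosine, lacks the Sm site and stem-loop 4, and retains the native downstream region and 3′ box. Its guides are capped and exported.

Your guides are synthetic and go straight into the cytoplasm with the protein. They have no export step to fail, so keep the system and screen more guides. Variation between spacers is normal, and your best one shows that delivery works.

1. Check the two weaker spacers against the transcript sequence in your own fish. Polymorphisms or a different maternal isoform can spoil a match. Check the guide stocks for degradation as well.
2. Order three or four more guides with 23-nucleotide spacers following the direct repeat. Choose regions predicted to be accessible, and avoid close matches to other transcripts.
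3. Preassemble each with CasRx at the same ratio, and inject a calibrated volume at the one-cell stage. Include uninjected siblings and siblings given a non-targeting complex.
4. Collect stage-matched pools from at least three clutches. Maternal RNA levels change quickly, so a developmental delay can distort the apparent knockdown.
5. Run RT-qPCR with reference transcripts that are stable at that stage, and express each result relative to the non-targeting siblings.
6. Take two effective, non-overlapping guides forward at the lowest dose that gives strong depletion. Score epiboly without knowing which treatment each embryo received.
7. Attempt rescue with an mRNA that the guides cannot recognise.

A defect shared by both guides and reversed by rescue would support a requirement for the gene. If the embryos look normal, check for maternally deposited protein, which RNA knockdown will leave in place.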